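A sulfated mimic of a phosphorylated substrate can lose most of its potency as pH rises. With a bacterial acid phytase, expect roughly a hundredfold weaker inhibition in acetate at pH 5.5 than in glycine at pH 3.0. Unoptimized soaking of crystals grown at pH 6.5 gives no inhibitor density, and cocrystallization also fails, whereas a reformulated soak at pH 3.0 gives the complex.

Weak binding at higher pH is the likely reason. These are not like-for-like comparisons, however, because the buffer changes with the pH. The acidic soak may also supply more inhibitor, and it omits the growth solution's calcium acetate, which could sequester the inhibitor. Your best bet in any case is to soak where inhibition is strongest, with plenty of ligand and no unnecessary salt.

If your enzyme and inhibitor pair is new, first measure IC50 at the growth pH and a candidate soak pH, with and without the crystallization salt. Keep substrate concentration fixed and match ionic strength between pH values, remembering that IC50 also reflects substrate competition: for a competitive inhibitor, Ki = IC50/(1 + [S]/Km), using Km at each pH.

The amounts below are workable, though not shown to be necessary or best.

1. Grow crystals where they grow best, and choose the most inhibitory soak pH they tolerate.

2. Prepare a fresh, strongly buffered soak. For the phytase, use 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, diluted from a 30 mM stock warmed to 42 °C.

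3. Soak for 10–25 minutes at 16 °C.

4. Cryoprotect at the same pH, buffer and inhibitor concentrations, raising PEG 3350 to 22% and glycerol to 30%.

5. Check diffraction. If it suffers, first try a shorter soak or a stepwise pH change.

6. Inspect omit maps for the whole ligand, using a distinctive feature such as an axial sulfate to assign orientation. A lone tetrahedral peak suggests free phosphate or sulfate.

This behavior holds for E. coli AppA with inositol hexakissulfate, and the soak also works for several active-site variants. Check before relying on it with other enzymes, analogues or crystal forms. Ordinary soaking in mother liquor remains appropriate when inhibition is already strong in that solution.

Do not take an empty site as proof that the analogue cannot bind. By default, soak and cryoprotect at the most inhibitory pH your crystals tolerate, with concentrated buffer, ligand near its solubility limit and no unnecessary salt.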